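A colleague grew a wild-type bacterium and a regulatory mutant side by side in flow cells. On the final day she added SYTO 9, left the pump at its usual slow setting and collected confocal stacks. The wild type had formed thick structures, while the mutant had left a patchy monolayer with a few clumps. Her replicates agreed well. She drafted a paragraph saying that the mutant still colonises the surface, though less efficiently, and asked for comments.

The images do not yet show colonisation. Slow growth flow can leave unattached cells on the glass, and SYTO 9 labels dead cells as well as living ones. Both inflate a sparse strain's biomass, so a nearly complete defect can look moderate. Agreement between replicates is no protection, because each carries the same bias. For now, she should write "residual aggregates whose attachment was untested".

The repeat needs a flush before staining. Using spare wild-type channels, she should raise the flow until drifting cells vanish and biomass levels off while established structures remain intact. She should apply that rate and duration to every channel, using complete medium at growth temperature, and view the same fields by transmitted light before and after. The evidence for this bias is qualitative, and these paired views will show how much it matters for her strain.

She can then restore the growth flow, add SYTO 9 with propidium iodide, and look for damaged cells and filaments. If viable clumps remain, and planktonic growth and complementation controls hold, she can claim reduced biofilm formation.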